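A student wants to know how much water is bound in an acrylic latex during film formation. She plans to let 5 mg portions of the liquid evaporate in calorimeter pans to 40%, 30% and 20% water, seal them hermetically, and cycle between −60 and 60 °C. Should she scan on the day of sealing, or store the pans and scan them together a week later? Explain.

Water loss at 60 °C is the obvious objection, but the hermetic seals prevent it. A subtler issue is that an early measurement can report a delayed change as no change, as when cells sensitive to carboplatin look resistant at three days, probably because they are slow to die. Dried latex films freshly wetted in the pan likewise show too little bound water and no freezing bound peak, probably because water enters slowly, and so need a week's immersion.

That problem requires dry polymer awaiting water. Her particles have been in water from the outset, so there is no rewetting to wait for, and storage could let them coalesce beyond the stage of interest.

She should scan on the day of sealing. After recording each pan's mass, she should heat, cool and heat at 5 °C/min, then integrate the free and bound water peaks on the next cooling scan.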